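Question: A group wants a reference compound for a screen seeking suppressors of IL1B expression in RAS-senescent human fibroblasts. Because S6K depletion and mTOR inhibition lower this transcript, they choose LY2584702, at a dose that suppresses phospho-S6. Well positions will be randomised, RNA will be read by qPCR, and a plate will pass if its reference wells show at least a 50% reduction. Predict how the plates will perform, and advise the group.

Model answer: Edge effects are a familiar screening hazard, but randomised positions keep them from consistently biasing the reference wells. More important, the reference has been chosen on the record of other treatments, supported only by evidence that it reaches its target. Engagement shows that a compound is active. It does not give the size of a downstream response, which can differ greatly between ways of disturbing one pathway.

The pass mark here assumes that losing phospho-S6 brings the strong IL1B response associated with depletion or mTOR inhibition. Most plates will probably fail despite being technically sound, and real hits will be discarded with them.

That prediction rests on a known but unexplained property of this model. LY2584702 blocks S6 phosphorylation yet decreases IL1A and IL1B only slightly, while knockdown of either S6 kinase decreases cytokines with almost no loss of phosphorylation. Taking 20% as a working guess, the reference would shift by 0.32 cycles, where the rule demands a full cycle.

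The group should pilot Torin1 as its reference, starting at 25 nM and renewing it every two days, with combined S6K1/2 knockdown as a second positive control. The pass mark should then be set from the chosen reference's own IL1B response and scatter.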